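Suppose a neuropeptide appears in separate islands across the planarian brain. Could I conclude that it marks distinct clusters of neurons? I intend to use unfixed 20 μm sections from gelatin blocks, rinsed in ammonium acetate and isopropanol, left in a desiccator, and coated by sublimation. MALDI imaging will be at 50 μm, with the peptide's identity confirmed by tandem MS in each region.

Most readers will wonder whether the islands are unrelated ions of similar mass, but your tandem MS covers that.

The weaker link is that you are reading a pattern from a fragile material after letting it dry out. Liquid withdrawing through narrow spaces exerts suction, which can split a continuous sheet into plates. Rinsed planarian sections do crack in a desiccator, probably for this reason. A continuous band of peptide could therefore become several patches, and you would overcount the domains. Islands alone would not establish clusters.

Neither a 50 μm pixel nor a switch to nitrogen protects you from this. Dry the sections with supercritical CO₂, which keeps cracking to a minimum and leaves neuropeptides measurable in their proper locations. Move them straight from the 30 s isopropanol rinse into an isopropanol bath in a critical point dryer. Admit liquid CO₂ slowly, purge for 4 min, and hold for 4 min above 1200 psi and 31 °C. Keep the chamber warm as you bleed off the pressure. Then overlay the ion map on a photograph of the dried section, and count islands as separate only where intact tissue lies between them.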